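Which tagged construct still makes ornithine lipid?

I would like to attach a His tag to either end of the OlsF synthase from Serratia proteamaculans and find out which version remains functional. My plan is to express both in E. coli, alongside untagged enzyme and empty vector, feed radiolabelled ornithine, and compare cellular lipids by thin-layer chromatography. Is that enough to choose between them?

It is enough. Cellular screens can miss GH3-like enzymes that draw on free fatty acids, and those need testing in supplemented lysate before being rejected. Your protein is OlsF, which makes ornithine lipid in living E. coli, so that concern does not apply.

Induce and label all four strains identically, extract equal amounts of cells, and run the lipids on one plate. The untagged lane shows where the product runs, and the empty-vector lane shows the background. Keep whichever tagged version gives a spot most like that of the untagged enzyme.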